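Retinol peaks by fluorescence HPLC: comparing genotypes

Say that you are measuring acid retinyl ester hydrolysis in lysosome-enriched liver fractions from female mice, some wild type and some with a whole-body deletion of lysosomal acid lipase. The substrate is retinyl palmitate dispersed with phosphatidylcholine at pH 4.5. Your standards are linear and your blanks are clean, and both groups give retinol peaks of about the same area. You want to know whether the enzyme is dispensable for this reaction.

Most people would first reinject the extracts or repeat the incubation with more animals. Neither helps, because nearly equal rates are what these fractions give when phosphatidylcholine (PC) is the only emulsifier. Liver contains a second, unidentified acid lipase activity besides lysosomal acid lipase (LAL), and matching peaks do not show that LAL is dispensable.

The remedy is to remake the substrate with phosphatidylinositol (PI). Negatively charged phospholipids favour LAL over the other activity and expose the deficit.

1. Dry down enough lipid to give 300 µM retinyl palmitate, 300 µM PC and 100 µM PI. You may also include 150 µM bis(monoacylglycero)phosphate.
2. Sonicate the film in 100 mM sodium acetate, pH 4.5.
3. Add fatty-acid-free albumin to 4%.
4. Combine 100 µl of this substrate with 100 µl of fraction containing 50 µg of protein. Set up a blank with buffer in place of the fraction.
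5. Incubate for one hour at 37 °C, shielded from light.
6. Extract the retinol and measure it by fluorescence HPLC against your standards. Subtract the blank, and divide the amount per tube by 0.05 mg to obtain the hourly rate per milligram.
7. Blot both sets of fractions for lysosomal markers. Knockout preparations are less enriched, so equal protein does not mean equal lysosomal material.

If the activity left in the knockouts also interests you, keep some of the original emulsion, with 300 µM PC, and run parallel tubes with vehicle, 20 µM of the LAL inhibitor Lalistat 2, and 20 µM of the broad lipase inhibitor orlistat. The Lalistat tube matters because leaving out PI does not remove LAL's contribution from wild-type samples.

To decide whether losing LAL impairs retinyl ester hydrolysis, use the peak areas from the PC/PI incubations.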